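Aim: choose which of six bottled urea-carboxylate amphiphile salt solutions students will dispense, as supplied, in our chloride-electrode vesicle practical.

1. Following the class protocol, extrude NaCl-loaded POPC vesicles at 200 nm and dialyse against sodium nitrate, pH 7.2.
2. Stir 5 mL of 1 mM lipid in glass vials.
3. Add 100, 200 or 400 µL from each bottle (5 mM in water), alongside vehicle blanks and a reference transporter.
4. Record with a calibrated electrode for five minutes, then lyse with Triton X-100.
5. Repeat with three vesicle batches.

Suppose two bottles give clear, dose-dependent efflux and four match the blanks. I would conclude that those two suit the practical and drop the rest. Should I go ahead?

A bottle could match the blank even if its compound can carry chloride. The amphiphile might remain aggregated in water, stick to glass or enter the bilayer too slowly to act within five minutes. That would matter if you were ranking intrinsic transport ability. Your students, however, will dispense these same solutions into the same vesicles, so a compound that never reaches the membrane in your test would fail for them too. The reference transporter and Triton step show that releasable chloride was present.

For the positives, the question is where the signal comes from. Chloride in a bottle, or a direct effect on the electrode, could raise the reading. However, added chloride would give an immediate step and a raised final total, and substantial electrode interference would probably also shift the Triton endpoint. Your traces and blanks already let you distinguish these from clear, progressive efflux. Dilution reaches only about 7% and is matched by the vehicle additions.

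The doses are high, at 10, 20 and 40 molecules per hundred lipids, so some chloride might escape through membrane defects instead of being carried across. Dose dependence cannot separate those routes. That limits what you can say about mechanism, but your stated choice only requires a solution that gives measurable, graded release under class conditions. External nitrate provides an exchange partner, and the blanks across three batches account for spontaneous leakage.

I would go ahead as planned, keeping the two active bottles and dropping the other four. I am fairly confident that the risk of a wrong choice is low, because the test reproduces the intended use and your conclusion concerns only these bottles, as supplied, in this practical.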